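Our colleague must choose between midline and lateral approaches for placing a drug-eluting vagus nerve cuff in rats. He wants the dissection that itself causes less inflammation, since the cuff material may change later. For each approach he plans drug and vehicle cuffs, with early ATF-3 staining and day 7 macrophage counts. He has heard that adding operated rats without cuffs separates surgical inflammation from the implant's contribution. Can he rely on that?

Yes, provided the exposure is otherwise identical. Without those rats, every count combines dissection and cuff, and he could reject the gentler approach by mistake. Buffer-soaked collagen beside the rat spine adds macrophages beyond surgery while leaving early ATF-3 much the same. His cuff may or may not do so, but the comparison is valid either way. Within each approach, vehicle-cuff counts minus cuff-free counts estimate the implant's contribution. He should add cuff-free rats for both approaches and choose the dissection by their blinded macrophage counts, assessing ATF-3 separately.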